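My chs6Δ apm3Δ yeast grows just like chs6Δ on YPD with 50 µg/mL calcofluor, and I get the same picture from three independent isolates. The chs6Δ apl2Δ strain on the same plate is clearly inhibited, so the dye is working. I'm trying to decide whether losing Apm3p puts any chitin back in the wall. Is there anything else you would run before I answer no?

Yes, repeat it at 50 µg/mL on synthetic complete agar containing 70 mM potassium phosphate, pH 7.0, which stops the dye precipitating. YPD can mask weak suppression even when a strong control responds. Avoid simply doubling the dose there, since that can inhibit trafficking mutants whose chitin hasn't risen.

Spot dilutions beside chs6Δ, with dye-free plates for comparison. The evidence comes from one background, so check that your plates inhibit the weak suppressor chs6Δ apl6Δ and spare the nonspecific control chs6Δ apl1Δ. Then measure chitin directly before giving either answer.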